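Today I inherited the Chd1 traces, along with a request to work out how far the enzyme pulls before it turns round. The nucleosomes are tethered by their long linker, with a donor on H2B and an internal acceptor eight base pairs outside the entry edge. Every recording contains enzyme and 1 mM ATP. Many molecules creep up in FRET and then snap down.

Before I call that turning round, where does the acceptor go? Into the wrapped core, where it might jam. An abrupt, repeated return to the starting value suggests slippage more than travel past the donor, and the dye could be causing it.

So I need a native sliding gel first: this very construct, an unlabelled copy and an exit-labelled copy, with identical linkers and reactions. I will compare band positions and divide product signal by total nucleosome signal. Obstruction rests on one enzyme and one label position, and labs disagree, so I cannot assume the answer.

Is the creep even motor activity? Binding can produce a slow rise about half as large that resets equally often. I need nucleosome-only, enzyme-only and non-hydrolysable analogue recordings. I will keep one donor labelling class, discard blinks and bleaches, and assign only the extra height and resets to hydrolysis.

If our construct slides poorly, these traces cannot give processivity. I would report inward pulling with possibly dye-induced resets, then rebuild with an exit dye and a long entry linker.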